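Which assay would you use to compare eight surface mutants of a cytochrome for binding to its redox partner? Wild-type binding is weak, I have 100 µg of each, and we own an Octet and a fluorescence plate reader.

I'd use the Octet, with each cytochrome on the sensor and the partner in solution, and compare steady-state affinities. Weak binding demands a lot of whichever protein you titrate, and this way each mutant costs only a few micrograms. It does assume that you can make milligrams of the partner.

Load at about 5 to 10 µg/mL to matched levels, using an existing tag if there is one. Otherwise, biotinylate lightly for streptavidin sensors, bearing in mind that cytochromes often bind through lysines, so aim for one biotin or fewer per molecule. Work out the conditions on wild type first, with seven or eight partner concentrations from roughly a tenth of the Kd to ten times it. Expect nearly square traces, and fit the plateaus, because the rates will probably be too fast to measure. If the signal returns to baseline, one sensor can do the whole series.

Start with 20 mM HEPES, 50 mM NaCl and 0.02% Tween 20, since these interactions are usually electrostatic and fade with salt. If wild type barely binds, try as little as 5 mM NaCl, provided both proteins stay soluble, and check any gain in solution, because low salt also encourages sticking. Subtract a reference sensor without cytochrome at every concentration, as nonspecific binding is the main trap. Run wild type on each plate and do at least duplicates. For mutants that never approach saturation, report a lower limit on the Kd, or their response relative to wild type, normalised for loading.

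The plate reader is better if the partner is scarce or sticks to the sensors. Put a dye near its binding site, hold it at about 50 nM, and titrate in cytochrome so that the haem quenches it. For a 12 kDa cytochrome, 100 µg is about 8 nmol, enough for duplicate 20 µL dilution series from 50 µM. Correct for haem absorption with a matching titration into free dye. If the Kd is still around 100 µM or worse, I'd compare electron transfer rates instead.

Before starting, take a UV-visible spectrum of each mutant to check concentration, haem loading and matching oxidation state.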